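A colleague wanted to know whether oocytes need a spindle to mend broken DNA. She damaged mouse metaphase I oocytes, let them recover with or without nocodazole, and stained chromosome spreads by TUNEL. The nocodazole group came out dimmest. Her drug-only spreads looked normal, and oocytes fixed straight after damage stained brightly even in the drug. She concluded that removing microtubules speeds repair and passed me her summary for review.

Most people would first check those same two controls, but both can miss the problem. Bivalents become disorganised when damaged oocytes recover without microtubules, and neither control combines damage with that recovery. The altered chromosomes probably keep the labelling enzyme from breaks that are still there. She should score the recovered spreads for cruciform bivalents and distrust any intensity comparison between groups that differ in structure. Her summary should report the drop as probable under-detection, claiming faster repair only if a comet assay, which needs no enzyme access, agrees.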